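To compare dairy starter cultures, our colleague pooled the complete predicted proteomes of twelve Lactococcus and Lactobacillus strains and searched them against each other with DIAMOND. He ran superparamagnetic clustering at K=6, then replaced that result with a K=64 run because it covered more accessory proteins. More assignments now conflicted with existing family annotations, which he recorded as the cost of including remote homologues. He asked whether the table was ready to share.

The table needs another check. Core proteins also acquired edges at K=64, and previously clustered sequences can generate most added errors even when newcomers are largely right. That breakdown is not established for whole proteomes, so he should divide annotated proteins into those shared by both runs, gained and lost. The net error change is the change among shared proteins, plus errors among gained proteins, minus former errors among lost proteins.

To protect existing families, he should begin at K=2 and scan temperature until all clusters melt. Any cluster that melts without separating into at least two groups of three or more is frozen. Its member with the least total distance to the others joins the unassigned proteins for clustering at K=6. The cycle repeats at 20, 64 and all neighbours, with representatives scored by their first placement, until additions become too inaccurate.

On whole genomes, he can expect modestly more coverage than at K=6, but should not count on better accuracy. Any early misassignments will remain.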